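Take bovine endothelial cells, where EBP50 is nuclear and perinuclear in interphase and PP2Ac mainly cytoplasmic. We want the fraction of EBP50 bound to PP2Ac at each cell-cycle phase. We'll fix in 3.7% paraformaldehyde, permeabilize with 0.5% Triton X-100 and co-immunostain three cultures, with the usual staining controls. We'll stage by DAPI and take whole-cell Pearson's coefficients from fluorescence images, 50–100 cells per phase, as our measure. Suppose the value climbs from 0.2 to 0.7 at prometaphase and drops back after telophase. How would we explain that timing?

Start with where EBP50 can go. In interphase much of it is in the nucleus, apart from most PP2Ac, so the correlation is low. At prometaphase the nuclear envelope breaks down and both proteins fill one rounded compartment, largely excluded from the chromosomes. After telophase, nuclear import separates them again.

Fixation captures bound and free molecules alike. Triton may remove some poorly fixed protein, but it doesn't select for complexes, and the antibodies label both forms. The microscope then pools everything within roughly 250 nm, far larger than a complex, and Pearson's coefficient reports only whether pixel intensities vary together. Binding information never reaches your number.

Could mixing alone take 0.2 to 0.7? It easily could, since both channels now share the same cell outline and chromosome-shaped gaps. Your staining controls wouldn't expose that.

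The timing is therefore best explained by nuclear envelope breakdown and reassembly. Mitotic binding remains possible, but 0.7 neither demonstrates it nor means 70% bound. Run an unrelated soluble nuclear protein, such as NLS-GFP, against PP2Ac, and expect a similar rise. To estimate the bound fraction, quantitatively immunodeplete PP2Ac from synchronised lysates and measure the EBP50 removed, allowing for complexes dissociating after lysis.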